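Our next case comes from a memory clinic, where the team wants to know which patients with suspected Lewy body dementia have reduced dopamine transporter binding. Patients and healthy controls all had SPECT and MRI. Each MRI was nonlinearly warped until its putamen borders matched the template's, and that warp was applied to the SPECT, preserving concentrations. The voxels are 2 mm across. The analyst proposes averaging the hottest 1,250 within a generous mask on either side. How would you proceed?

Taking the same number of hot voxels from everybody is the standard approach, and it has a flaw when registration is purely affine. An affine transform enlarges everything in the head by one volume factor. Yet the striatum grows only as intracranial volume to about the power 0.4, so someone with a small head lands in template space with an unusually big striatum. Your fixed sample skims off its brightest part, and disease can look normal. In that setting, you multiply the count by the native-to-template determinant to the power 0.6.

Now recall what this clinic did. The warp was nonlinear, and it brought each putamen's borders onto the template's. Whatever size these putamina started at, they now occupy the same volume, and 1,250 voxels represents the same share of each. If you scaled the count anyway, you would be sampling different shares in different people and introducing a dependence on head size yourself. So the analyst's proposal stands.

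Let us walk through it. First, look at the overlays, as you always should, to confirm that SPECT and MRI agree and that no warp has failed. Second, rank the voxels in the left mask and average the top 1,250, which amounts to ten milliliters. Do likewise on the right. Third, measure uptake in your reference region, defined identically for patients and controls. Fourth, divide each putamen average by that reference and subtract one. Fifth, keep the lower of the two ratios, because one side may decline before the other.

Finally, compare that value with age-appropriate limits from the controls, acquired and processed in exactly the same way. Read the number alongside the images and the clinical history, particularly when it falls near the boundary. That gives the clinic its answer, with the same voxel count for every person.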